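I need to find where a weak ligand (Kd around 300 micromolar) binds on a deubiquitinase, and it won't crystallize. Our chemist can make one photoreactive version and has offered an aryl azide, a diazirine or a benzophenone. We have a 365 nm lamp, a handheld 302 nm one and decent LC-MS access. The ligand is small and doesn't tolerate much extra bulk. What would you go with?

I'd go with the diazirine and the 365 nm lamp. A small alkyl diazirine is least likely to disturb binding, and its short-lived intermediates limit stray labeling. Benzophenone is too bulky here, while a simple aryl azide needs the more damaging 302 nm light and can react with thiols, a concern with a catalytic cysteine. If the ligand already has a phenyl ring with room for substitution, a trifluoromethyl aryl diazirine is a good alternative.

First check that the probe still binds or inhibits. Then try 5 to 10 micromolar protein with 0.1, 0.3 and 1 mM probe in HEPES, keeping DMSO at 2% or less. Irradiate uncovered on ice, a few centimeters from the lamp, for 2, 5 and 15 minutes. Include dark, no-probe and competition controls, using 3 to 5 mM parent ligand if it dissolves.

Look by intact mass for the probe's mass minus 28 Da. A few percent labeling is workable. Digest with trypsin, and separately chymotrypsin, allowing the modification on any residue. Trust sites that the parent competes away, and read them as a neighborhood, since alkyl diazirines favor Asp and Glu. Those ester adducts are labile, so keep digestion short and mild.

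Confirm the pocket by mutation. If labeling is too weak, NMR shift mapping suits this affinity, provided the domain is small enough.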